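When measuring alginate yield from brown seaweed by calcium chloride precipitation, counting the whole crude pellet as alginate probably overstates the yield. With ethanol-pretreated sugar kelp (Saccharina latissima) extracted in 0.01 M HCl or NaOH at 65 °C, mannuronic acid, one of alginate's two building blocks, measures only about a twentieth of the pellet or less. Fucose, the marker for fucoidan, exceeds it. Pellets from 0.1 M NaOH or water at 121 °C have little fucose, yet measure at most about a quarter mannuronic acid. With the 0.01 M and hot-water extracts, some alginate also escapes the calcium step and comes down when ethanol is added to the supernatant.

Calcium probably brings fucoidan down too, and very dilute extractants probably release little alginate. Most of the pellet's mass remains unexplained, however. Salts and trapped extract could add weight, while hydrolysis losses and uncounted guluronic acid could hide real alginate, so mannuronic acid alone cannot give the size of the error.

Before trusting a weight, precipitate your extract in triplicate and wash half of each pellet. Measure the pellets' dry mass and ash, and measure fucose and both uronic acids in the pellets and supernatants. Hydrolyse a known alginate directly alongside them to estimate recovery.

One way to precipitate is to mix the extract 1:1 with 2% w/v CaCl₂, hold it overnight at 4 °C and centrifuge, then add four volumes of ethanol to the supernatant. For hydrolysis, a seaweed-powder recipe you can adapt uses 3 mL of 72% w/w sulfuric acid per 0.3 g at 30 °C for one hour, followed by dilution to 4% and one hour at 121 °C. After neutralisation, anion-exchange chromatography with pulsed amperometric detection measures the released sugars, with 150 mM sodium acetate in 60 mM NaOH eluting the uronic acids.

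If the pellet stays alginate-poor or uronic acids stay dissolved, first try adding the yields calculated from the sugars in the calcium and ethanol precipitates. For each, yield (%) is 100 × precipitate dry mass × uronic acid content × 0.907 ÷ dry seaweed mass. The content is the recovery-corrected sum of the mannuronic and guluronic acid mass fractions, and 0.907 converts free acids to polymer.

These compositions apply to sugar kelp extracted as described. For other species, harvests or methods, including acid-then-carbonate extraction, wash the pellet anyway and run the check once before committing to routine sugar analysis. Weighing is appropriate when the washed pellet proves to be nearly all calcium alginate and little stays dissolved. Until then, report the weight as "CaCl₂-precipitated solids" and do not compare it with purified alginate yields.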